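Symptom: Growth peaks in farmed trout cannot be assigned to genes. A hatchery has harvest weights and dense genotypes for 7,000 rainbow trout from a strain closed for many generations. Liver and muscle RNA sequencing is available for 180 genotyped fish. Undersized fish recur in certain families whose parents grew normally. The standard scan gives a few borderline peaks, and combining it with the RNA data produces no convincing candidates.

One copy of an allele can measurably change a transcript even when it takes two copies to slow growth. Dosage-based RNA models and recessive trait statistics can therefore identify the same haplotype, and they can be used together. Insisting on additive statistics to match the models costs about two thirds of the chi-square signal for a fully recessive allele at frequency 0.2.

1. Run three mixed models with a genomic relationship matrix. Code reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, then 1/0/0, then 0/0/1. Both the minor allele and the tested homozygote should be more frequent than about 0.5%.
2. Merge the two recessive scans by taking the smaller P value at each variant. Multiply 1/0/0 effects by −1 so that everything refers to the alternate allele.
3. Compare this merged scan with the additive one. Where it has stronger peaks, use its statistics in both steps 4 and 5, including the nonsignificant variants. This substitution is the essential fix. Retain additive statistics where they fit better.
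4. Run S-PrediXcan on expression and splicing in each tissue. The score is Z = Σ w·z·σ(variant)/σ(prediction), with dosage weights w, GWAS z-scores z and standard deviations σ. Correct genes and intron clusters separately by Bonferroni.
5. Apply coloc.abf around peaks reaching P < 5×10⁻⁸, choosing windows from the strain's linkage disequilibrium. Accept significant genes only if PP.H4 exceeds 0.8.
6. Add the best colocalized variant as a covariate and confirm that the peak goes away. Plot body weight and the RNA measure by genotype to verify inheritance and direction.

Gene P values are approximate, because selecting a coding exaggerates significance and dosage correlations imperfectly describe recessive tests. The supporting evidence is confined to one cattle breed, so check for inflation away from your peaks. This fix will not help with additive loci or very few homozygous fish.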